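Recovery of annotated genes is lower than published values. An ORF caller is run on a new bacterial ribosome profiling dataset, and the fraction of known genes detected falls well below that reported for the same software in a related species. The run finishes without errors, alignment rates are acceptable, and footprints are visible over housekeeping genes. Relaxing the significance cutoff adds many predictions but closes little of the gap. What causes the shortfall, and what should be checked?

The likeliest cause is too few coding footprints, since alignment rates can include rRNA and housekeeping genes show up even in shallow libraries. Plot recovery against reads per annotated gene, then check these in order.

1. If missed genes have few reads, depth or expression is limiting. Downsample the published data to your coding read count, and sequence deeper if that reproduces the gap.
2. If well-covered genes are missed, suspect read length filters, P-site offsets or weak periodicity. Recalibrate using 3′ ends, or try a bacterial caller such as DeepRibo.
3. If calls overlap missed genes, check the scoring. Match by strand and about 70% reciprocal overlap, and allow GTG and TTG starts. If recovery jumps at 1% overlap, look for short nested fragments, which callers such as Ribo-TISH often report and stop codon matching would count as whole genes.

Check which matching rule the published figure used and whether it counted only expressed genes, and compare yours the same way.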